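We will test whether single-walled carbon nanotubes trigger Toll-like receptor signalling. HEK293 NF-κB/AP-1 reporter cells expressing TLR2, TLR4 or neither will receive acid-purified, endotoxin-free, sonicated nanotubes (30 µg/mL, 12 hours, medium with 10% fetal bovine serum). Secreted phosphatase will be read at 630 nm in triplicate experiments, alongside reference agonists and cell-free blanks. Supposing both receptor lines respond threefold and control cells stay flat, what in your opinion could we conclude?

Let's start with the fact that nanotubes are black and we are reading absorbance. At 30 µg/mL they might contribute roughly 0.5 absorbance units in a well, or about 0.05 after a typical tenfold dilution of supernatant into substrate. That could matter against a low baseline, but our cell-free blanks measure it, and it would appear equally in the receptor-free cells. Their flat response also argues against general stress activating NF-κB or AP-1, provided their reporter responds to a stimulus such as TNF.

Next we ask whether the tubes exhaust something in the medium. Taking a generous 1,000 m²/g, we have 0.03 m² per millilitre, which binds roughly 30 to 100 µg of protein. Serum provides roughly 4,000 µg, so it is barely depleted, while the tubes become coated within minutes of a 12-hour exposure. That coating should also limit adsorption of the phosphatase, and any loss would shrink the response. It does mean that our cells encounter protein-coated tubes.

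Could a microbial contaminant explain both responses? The material is endotoxin-free, which addresses the obvious TLR4 ligand. That does not exclude TLR2-active lipopeptides, which work at roughly nanogram-per-millilitre levels or below, but we would need such a contaminant to survive acid purification or arrive afterwards, plus a separate explanation for TLR4. That is possible but unlikely.

With the reference agonists behaving properly, we can conclude that these nanotubes, as presented in serum, trigger TLR2- and TLR4-dependent NF-κB/AP-1 signalling in the reporter cells. Twelve hours is ample for phosphatase to accumulate, and a threefold rise against flat controls is a credible response. We cannot yet say whether the receptors recognise the carbon surface or its adsorbed proteins, and equal fold changes do not imply equal affinity for the two receptors.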